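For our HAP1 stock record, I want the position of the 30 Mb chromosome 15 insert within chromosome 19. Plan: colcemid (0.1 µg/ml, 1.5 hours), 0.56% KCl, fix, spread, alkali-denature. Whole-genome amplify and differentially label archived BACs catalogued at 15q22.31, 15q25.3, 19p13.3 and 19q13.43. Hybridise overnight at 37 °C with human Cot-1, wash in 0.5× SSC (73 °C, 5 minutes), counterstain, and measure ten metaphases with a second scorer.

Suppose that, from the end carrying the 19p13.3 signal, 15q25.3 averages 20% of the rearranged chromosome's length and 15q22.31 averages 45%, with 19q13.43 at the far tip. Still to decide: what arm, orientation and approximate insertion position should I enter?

Let's draw the chromosome with 19p on the left. About 59 Mb of chromosome 19 plus the insert gives 89 Mb, putting 15q25.3 at roughly 18 Mb and 15q22.31 at 40 Mb. The HAP1 fragment spans approximately 61–90 Mb of chromosome 15, extending a few megabases beyond each probe, so we draw it from about 15 to 45 Mb. Chromosome 19's centromere normally lies near 26 Mb, so the insert comes before it.

If our entry proved wrong despite clean signals and agreeing scorers, where would we look? We would work back to the archived BACs, because a misassigned clone can hybridise beautifully in the wrong place. However, our chromosome 15 signals are 22 Mb apart, as their bands predict, and the chromosome 19 probes mark opposite ends. Random wrong clones would rarely do that. We would need a reciprocal swap within a pair, which nothing suggests. The same spreads also show probe order on the intact chromosome 15, and should show the rearranged chromosome's constriction about 63% along.

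Could uneven condensation put us on the wrong arm? The insert's near edge would have to move from about 17% to beyond 30% of the length. An error of a few megabases is plausible, but one above 10 Mb is unlikely, especially with the probe spacing fitting so well.

We can enter an insertion in 19p, roughly 15 Mb from the p telomere, around 19p13.1, as a FISH estimate. The order is 19pter, 15q25.3, 15q22.31, centromere, 19qter. The distal end of the fragment remains distal, so it is direct relative to the centromere, although its sequence coordinates run opposite to chromosome 19's. The insert makes 19p the physically longer arm.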